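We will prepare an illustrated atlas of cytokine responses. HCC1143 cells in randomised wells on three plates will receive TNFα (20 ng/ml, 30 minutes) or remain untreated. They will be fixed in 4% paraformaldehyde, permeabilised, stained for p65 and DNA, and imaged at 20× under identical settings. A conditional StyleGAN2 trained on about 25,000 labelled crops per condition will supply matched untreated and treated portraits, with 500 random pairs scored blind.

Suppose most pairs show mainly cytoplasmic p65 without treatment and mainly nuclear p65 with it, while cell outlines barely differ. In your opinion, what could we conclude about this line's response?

Let's ask what besides TNFα could put p65 in the nucleus. Adding cytokine also brings carrier protein, a little shear and brief cooling, but a small addition is unlikely to drive wholesale translocation. Paraformaldehyde can mask epitopes, and detergent can extract soluble protein, but both arms receive both, and the untreated cells retain cytoplasmic staining. DNA dye bleed-through and effects of the plate surface would likewise appear in both arms. None of these plausibly reverses the pattern across randomised wells.

Next we consider the generator, which could favour typical cells and underrepresent nonresponders. To mislead us about direction, though, it would have to invent a large, consistent difference despite 25,000 examples per condition. That is unlikely, and 30 minutes suits IκB degradation and p65 import. The matching outlines tell us less, because a shared latent input tends to preserve shape, and p65 is our only marker of the cell edge.

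We can conclude that HCC1143 responds to this TNFα exposure with nuclear translocation of p65, consistent with canonical NF-κB activation, with no gross shape change evident. We should caption the pairs as synthetic illustrations and take any percentage of responding cells from nuclear-to-cytoplasmic ratios in the real crops.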